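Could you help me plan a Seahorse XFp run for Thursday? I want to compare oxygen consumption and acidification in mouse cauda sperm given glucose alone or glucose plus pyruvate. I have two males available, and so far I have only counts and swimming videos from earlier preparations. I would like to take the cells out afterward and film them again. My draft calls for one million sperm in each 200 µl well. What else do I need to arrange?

The XFp obtains its rates by lowering a probe to enclose about 2 µl and following oxygen and pH there. Only 1% of evenly suspended sperm occupy that space, so your draft would measure just 10,000 cells. Attaching them would hinder your filming, so raise the load instead.

1. Put 8 × 10⁶ sperm in each of six uncoated wells, keeping two blanks.
2. Spin at 1,300 × g for one minute in each orientation. Resuspend in 200 µl of modified Tyrode's medium containing your substrates, with NaCl replacing HEPES and bicarbonate (pH 7.4, 37°C).
3. Equilibrate for 12 minutes, then repeat two minutes of mixing, one of waiting and three of measuring. Average cycles three to six.
4. Mix and count 10 µl from each well afterward. Divide each rate by (sperm per µl × 2 µl).

Despite the density, mixing restores oxygen between readings, which you should confirm in the raw traces. Motility after this assay has not been established, so also film an aliquot held off the plate for the same time.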